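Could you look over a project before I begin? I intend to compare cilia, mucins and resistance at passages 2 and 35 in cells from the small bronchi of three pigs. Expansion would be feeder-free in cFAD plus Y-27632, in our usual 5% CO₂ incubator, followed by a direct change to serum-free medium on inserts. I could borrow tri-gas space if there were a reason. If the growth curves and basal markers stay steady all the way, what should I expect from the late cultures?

Steady curves and basal markers come from cells that are still multiplying as basal cells, whether or not they can sustain differentiation. With ambient expansion, your passage 2 cultures should be fine. Your passage 35 cells may cover the inserts and then break away within about two weeks. That defect is acquired during expansion and shows itself at either low or ambient differentiation oxygen. Nobody has established its mechanism or the passage at which it begins.

Here is what I would do.

1. Place each fresh isolate at 2% O₂, 5% CO₂ and 37 °C, in cFAD with 10 µM Y-27632, and keep it there for the whole expansion.
2. Freeze early cells from every pig.
3. Differentiate both passages in your usual incubator, with 10 µM Y-27632 still present to avoid gaps.
4. Record resistance and cell loss for 21 days, then assess cilia and mucins.

On this plan, expect much the same growth rate and intact, ciliated, high-resistance late cultures, with less mucin than the early ones. Borrow the tri-gas space before you collect tissue.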